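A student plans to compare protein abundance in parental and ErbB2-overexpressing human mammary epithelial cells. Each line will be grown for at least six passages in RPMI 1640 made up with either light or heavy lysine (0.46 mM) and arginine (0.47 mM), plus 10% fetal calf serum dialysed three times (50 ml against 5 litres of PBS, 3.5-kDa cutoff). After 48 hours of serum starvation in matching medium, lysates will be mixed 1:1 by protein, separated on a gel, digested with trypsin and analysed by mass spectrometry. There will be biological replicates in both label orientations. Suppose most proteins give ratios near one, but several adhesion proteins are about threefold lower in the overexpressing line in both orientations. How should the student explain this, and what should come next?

Incomplete labelling or conversion of heavy arginine to proline could depress heavy-peptide signals. However, six passages with thoroughly dialysed serum should give nearly complete incorporation, and either artefact would follow the label. Here the decrease follows the cell line in both orientations. Ratios near one for most proteins also exclude a substantial mixing error.

The adhesion proteins are therefore about threefold less abundant in the serum-starved ErbB2-overexpressing line, consistent with ErbB2 weakening adhesion. The student should confirm the leading candidates by immunoblotting, measure their mRNAs, and compare cell attachment, then test whether ErbB2 knockdown or inhibition restores the proteins and adhesion.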